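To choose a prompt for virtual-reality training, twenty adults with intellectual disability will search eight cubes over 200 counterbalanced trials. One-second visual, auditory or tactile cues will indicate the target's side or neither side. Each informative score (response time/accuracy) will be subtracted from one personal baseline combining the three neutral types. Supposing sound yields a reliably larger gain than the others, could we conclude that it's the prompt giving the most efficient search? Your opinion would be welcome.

Your score responds to anything that makes a correct response faster or more likely, including directional information, alerting and quicker sensory processing. That made me wonder about pooling the neutral trials, since a neutral sound might rouse people more than a neutral image or vibration. Sound could then show the largest gain even if it were no better at conveying the target's side.

For your comparison, however, the baseline cancels exactly. Each person's three informative scores are subtracted from the same number, so the difference between any two gains is simply the difference between those informative scores. No distortion of the pooled baseline, however large, can change their ranking. Any extra alerting from sound is also part of what you would get by using it as the prompt. Modality-matched baselines would matter if you wanted to isolate the value of the directional information.

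The other possibility is that sound encourages quick guesses. Dividing by accuracy offsets this only approximately, but with eight cubes, and four still possible after the cue, guessing is costly. It is an unlikely explanation, and a look at the error rates will show whether speed came at their expense.

So yes, a reliably larger gain would mean that sound gives the most efficient search of the three prompts tested, by your measure and in this task. It would be a reasonable choice for the training, although this result would not establish that hearing directs spatial attention better or produces more lasting learning.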